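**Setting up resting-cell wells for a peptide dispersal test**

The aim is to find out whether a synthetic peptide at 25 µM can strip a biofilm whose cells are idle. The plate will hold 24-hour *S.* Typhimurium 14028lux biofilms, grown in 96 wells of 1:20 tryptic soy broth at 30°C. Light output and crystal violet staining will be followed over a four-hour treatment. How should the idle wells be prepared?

**Likely trap:** Sodium azide at reagent-storage strength leaves these biofilms active. They need around 6% (w/v) for 2 hours, after which light stays low in azide for at least 4 hours more, and azide itself removes no biomass.

**Procedure:** Read luminescence at 15-minute intervals in 0.5–10% azide and in medium alone. Pretreat using the smallest dose and time that extinguish it. Add peptide or vehicle with azide still present, and again in wells changed to azide-free medium. Stain after 2 and 4 hours, comparing with the corresponding vehicle. Go below 6% only if that dose also reversibly stops a disperser known to need active cells.

**Checks:** Stalled respiration is the likeliest cause of a block, but a contribution from 0.92 M salt has not been excluded. Put 5.4% sodium chloride through both readouts, and plate for survivors. Collect the highly toxic azide waste separately, away from sinks and acids, including acetic acid destain.

**Decision:** Treat a reversible block that salt cannot reproduce as evidence that the peptide needs active cells. If salt reproduces it, use a low-salt arrest instead.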